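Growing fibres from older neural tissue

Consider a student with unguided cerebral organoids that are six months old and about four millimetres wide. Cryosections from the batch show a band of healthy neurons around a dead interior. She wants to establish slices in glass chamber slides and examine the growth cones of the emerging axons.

Most beginners would slice the batch and leave it on a shaker for a week to recuperate. The tissue may look well afterwards, yet drift off the slide at the first feed. Healing of the cut face is a possible, untested explanation.

The reliable course is to cut on the day of plating and limit recovery to 1–3 hours. The dead interior needs no remedy, as it generally separates during cutting or over the next few days. The surviving ring can anchor and extend fibres.

Have the glass ready beforehand. Treat it overnight with 0.1 mg/mL poly-D-lysine, rinse and dry it, then apply equal volumes of 50 µg/mL laminin and 100 µg/mL collagen IV for an hour at 37°C. Rinse with saline. Cut agarose-embedded organoids at 200–250 µm in ice-cold buffered saline, allow the short incubator rest, and transfer slices with a wide-bore tip. Add medium gently and expect sprouting within about four days.

No exact deadline is established. Anyone needing a longer pause should first test it against same-day plating within one batch.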